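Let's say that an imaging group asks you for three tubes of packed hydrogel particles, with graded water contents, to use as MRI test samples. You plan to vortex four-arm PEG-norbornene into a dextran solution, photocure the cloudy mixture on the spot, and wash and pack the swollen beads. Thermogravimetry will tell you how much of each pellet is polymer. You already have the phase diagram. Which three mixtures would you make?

Many of you will pick three tie-lines, reasoning that a richer PEG phase makes a richer pellet. You could end up with three nearly identical samples. Tie-lines tell you equilibrium compositions and phase volumes, but when you vortex and cure immediately, the pellet does not follow the PEG-rich endpoint. Its polymer content goes up in a straight line with the PEG concentration of the whole mixture.

So spread that number out. Take 2.3, 3.7 and 5.1 percent PEG, with around 30 percent dextran, and leave the cross-linking chemistry alone. Swell and centrifuge all three alike. For each, divide the mass lost between about 350 and 425 degrees Celsius by the wet mass, and plot that against overall PEG. You should land at roughly one to two percent polymer, with water making up the rest.

Now, watch the clock. If one tube sits around for thirty-five minutes, its content can rise by about half, which could scramble your series. Mix one tube, cure it, and only then mix the next, with the same short gap every time.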